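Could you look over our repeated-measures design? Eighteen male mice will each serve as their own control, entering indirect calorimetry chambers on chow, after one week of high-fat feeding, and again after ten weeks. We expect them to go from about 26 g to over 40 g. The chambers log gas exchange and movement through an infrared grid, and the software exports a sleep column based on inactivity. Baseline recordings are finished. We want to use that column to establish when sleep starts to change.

The detail that matters is that your sleep column comes from beam breaks, while each mouse will pass from lean to newly switched to obese. Using animals as their own controls cancels a constant scoring error, but this error may change with their condition.

Beam scoring can miss the whole daily sleep excess of obesity, roughly one to two hours, and thresholds of 20, 30, 40 and 50 seconds all fail to match EEG. Wider bodies might trip beams with smaller movements, although that explanation is untested. Your one-week visit is vulnerable too, because sleep can already have risen while the mice remain quite active.

1. Measure sleep by EEG/EMG at all three visits, preferably with implanted telemetry in these chambers. Repeat the baseline after surgical recovery and before changing the food. This is the essential revision.
2. Present the grid data as locomotor activity, per mouse, by light phase and in two-hour bins. State that visits without EEG cannot establish a sleep change.
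3. Confirm that weight gain continues normally during recording. Provide bedding and nesting material, since tethered recording in sparsely furnished cages can stall high-fat weight gain.
4. Before using the exported column, check it against simultaneous EEG. For every mouse, visit and phase, subtract EEG sleep from software sleep. Mean bias at a later visit minus mean bias at baseline is the error in your estimated change, and it must be small beside the change you expect. Verify any retuned threshold in different mice.
5. Model EEG wake time and activity separately, using current weight and percentage weight change as predictors and accounting for repeated measurements. Activity may track only weight while wake time tracks both.

The evidence comes from male C57BL/6J mice with beams and EEG in separate animals, so there is no ready-made correction for your chambers.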